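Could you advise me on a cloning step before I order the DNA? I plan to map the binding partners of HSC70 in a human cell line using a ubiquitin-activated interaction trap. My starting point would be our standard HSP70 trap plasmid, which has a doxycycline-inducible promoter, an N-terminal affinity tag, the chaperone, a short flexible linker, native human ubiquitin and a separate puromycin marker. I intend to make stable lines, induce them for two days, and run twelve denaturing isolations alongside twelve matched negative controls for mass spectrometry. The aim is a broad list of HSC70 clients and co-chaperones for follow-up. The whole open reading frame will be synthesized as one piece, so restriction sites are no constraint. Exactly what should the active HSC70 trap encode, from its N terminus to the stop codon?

Swapping HSC70 into the existing plasmid is the natural move, but we should consider what the inherited parts will do over two days in cells.

The ubiquitin must end in its free diglycine to be activated and transferred to a partner, so nothing can follow it. That masks HSC70's own C-terminal tail, which co-chaperones such as HOP and CHIP recognize. Could we put ubiquitin first instead? That would destroy the trap, and an internal copy of the tail would lack the required free carboxylate. We therefore accept that these partners may be underrepresented, while client binding and most J-protein and exchange-factor contacts should survive.

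An N-terminal tag and flexible linker are generally tolerated, and doxycycline and puromycin are shared with the controls. An ATPase mutation might hold clients longer, but would distort the cycle that brings in a broad range of partners.

Is native ubiquitin just a reactive handle? It also carries seven lysines on which chains can grow, and we are tethering it to a chaperone that works closely with ubiquitin ligases. Chains could send the trap and its captured partners to the proteasome before harvest. Weaker CHIP binding does not exclude other ligases, denaturing lysis cannot recover what is already degraded, and use in our standard plasmid does not show that nothing is lost.

Changing only lysine 48 would leave other degradative linkages available. Replacing all seven with arginine removes these sites while preserving activation and transfer, although possibly at lower efficiency.

So we encode a start methionine, the existing affinity tag, full-length wild-type human HSC70 (HSPA8) without its stop codon, the same flexible linker, and one ubiquitin with all seven lysines changed to arginine, ending at glycine 76 and followed immediately by the stop. The negative control is identical but lacks the final two glycines.

We can be confident in that layout, but only moderately sure that the substitutions will improve recovery, since degradation is an inferred risk. Before the full set of isolations, we should compare conjugate yield against a native-ubiquitin version on one anti-tag blot.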